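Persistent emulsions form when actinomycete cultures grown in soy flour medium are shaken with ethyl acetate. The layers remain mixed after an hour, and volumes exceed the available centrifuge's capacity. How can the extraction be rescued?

Filter the whole emulsion through Celite, because fine soy particles, protein and mycelium are probably what is holding it together. Stir in roughly 20 to 30 g per liter, then pass it through a 2 to 3 cm pad on a wide Büchner funnel under gentle vacuum. Scrape the surface if it clogs, and rinse the cake with ethyl acetate to recover trapped product. The filtrate usually separates readily.

If it is still slow, dissolve about 100 to 200 g of sodium chloride per liter of aqueous phase, add more ethyl acetate and swirl gently. Draw off whatever clears and centrifuge only the remaining interface, which should now fit. For a stubborn batch, freeze it overnight in a spark-free freezer, leaving room for expansion, and decant the solvent. Trying these on 10 mL portions first quickly shows which works. Keep all phases until you have located the product.

Next time, filter the broth with Celite before adding solvent, extract the cake separately with acetone or methanol, and mix the filtrate with ethyl acetate by gentle inversion. For routine large volumes, capturing the product on 2 to 5% HP-20 or XAD-16 resin largely avoids emulsions.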